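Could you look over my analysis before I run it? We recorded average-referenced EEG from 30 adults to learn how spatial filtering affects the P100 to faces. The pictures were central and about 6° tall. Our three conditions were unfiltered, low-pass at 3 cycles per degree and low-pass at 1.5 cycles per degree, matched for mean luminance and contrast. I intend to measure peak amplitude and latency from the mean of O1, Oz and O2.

Your occipital cluster suits this design. It becomes risky when a comparison includes small, central high-pass faces, whose isolated fine detail can produce a negative deflection at those electrodes during the P100. That is when I would move every condition to PO7 and PO8. Both of your filters are low-pass, and blurred and unfiltered faces ordinarily give a positive occipital peak, so proceed as intended.

1. View each condition's grand average at your three electrodes. Filtering results vary across labs, so confirm the positive peak in your own recordings as a routine check.
2. Average O1, Oz and O2, and apply a single window that leaves space around all the peaks. A reasonable start is 60 to 140 ms.
3. Record the height and time of the largest local maximum in each participant's condition average.
4. Look over the selections, noting missing peaks. Broaden the window for all conditions if selections collect at its border.
5. Run a repeated-measures ANOVA on each measure, with filter level as the factor.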